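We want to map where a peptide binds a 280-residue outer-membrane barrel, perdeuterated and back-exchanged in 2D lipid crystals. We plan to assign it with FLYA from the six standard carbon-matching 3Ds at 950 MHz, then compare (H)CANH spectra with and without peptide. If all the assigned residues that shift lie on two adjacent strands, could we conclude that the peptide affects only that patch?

Your map can show only what an earlier matching step manages to name. When that step gathers measurements by a common reference and strings them together by similar values, distinctive items get names while those in crowded regions tend to drop out. A cluster on the finished map may simply mark where naming succeeded.

Here carbons are gathered by their amide peak. With 280 residues, amides overlap and carbon shifts offer several neighbours, which is probably why those six spectra can yield only about a quarter of the sequence despite excellent resolution. You could say that the two strands respond, but you could miss a larger responding surface. Look for unassigned peaks that also move.

To get a more useful map, include one additional pair from the beginning. After (H)CANH and brief sensitivity trials, choose 4D (H)COCANH with (H)(CO)CACONH if you have the signal, or use the nitrogen-linking 3Ds, (H)N(CA)(CO)NH with (H)N(CO)(CA)NH. Either can bring automated coverage to around half, with little return from further spectra, although these estimates have a narrow basis. Verify each stretch, extend manually towards the remaining shifted peaks, and mark every unassigned residue as unknown on your binding map.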